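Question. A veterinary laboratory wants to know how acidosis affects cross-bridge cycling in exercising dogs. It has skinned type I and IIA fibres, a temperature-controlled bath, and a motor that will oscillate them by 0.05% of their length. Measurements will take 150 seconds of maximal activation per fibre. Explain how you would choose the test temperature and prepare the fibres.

Model answer. The choice depends on how much the specimen can endure, and received limits come from other assays. Endurance varies with handling, so an imported limit may forbid a feasible experiment.

Fast fibres reputedly need cooling, but their deterioration probably depends on end attachment and movement, which here is slight. Cooling by default risks a misleading answer, since metabolite effects can reverse with temperature.

Human IIA fibres, like type I, can tolerate three minutes at 37°C with around 5% excluded. Canine survival needs its own check, so I would pilot the same preparation at the dog's body temperature. I would clip onto glutaraldehyde-fixed ends, supply ATP regeneration and dithiothreitol, activate once at 15°C, relax, reset sarcomere length and warm over 1–2 minutes. I would reject fibres losing over 10% of their tension, and cool only if rejections stayed high after checking fixation and handling.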